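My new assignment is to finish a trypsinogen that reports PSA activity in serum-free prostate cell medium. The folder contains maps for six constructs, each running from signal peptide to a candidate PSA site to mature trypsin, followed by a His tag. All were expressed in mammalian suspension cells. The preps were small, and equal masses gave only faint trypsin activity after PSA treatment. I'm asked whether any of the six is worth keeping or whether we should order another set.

Before blaming six different sites, I should look at what they share. Every map omits trypsinogen's acidic, enterokinase-cleavable propeptide. Without it, expression can fall and activated trypsin may show only around a quarter of the activity. Loading equal masses doesn't fix that, since equal mass needn't mean equal activatable zymogen. New sites would inherit the same handicap.

So I'll put the whole propeptide back, giving signal peptide, propeptide, PSA site, mature trypsin and tag. PSA has to cut exactly at the mature N-terminus, and that cut will carry the propeptide away too.

I'll express old and new versions together and log yield separately from activity per milligram. That pairing matters because the evidence for this design is limited, and better folding or site presentation is only a possible explanation.

Next I'll run time courses with and without PSA, allowing several hours for a plateau, and compare activated Vmax divided by untreated Vmax. An immunoblot and N-terminal sequencing will check the processing. I must also test our medium for other activators, since enterokinase would rule this design out.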